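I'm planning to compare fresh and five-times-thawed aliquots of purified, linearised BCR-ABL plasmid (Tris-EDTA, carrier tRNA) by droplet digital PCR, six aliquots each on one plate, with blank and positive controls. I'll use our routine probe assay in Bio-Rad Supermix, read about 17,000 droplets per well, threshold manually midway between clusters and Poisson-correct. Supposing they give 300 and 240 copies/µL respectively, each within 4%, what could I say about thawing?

Let's turn the concentrations back into droplets. At roughly 0.85 nL each, 300 copies/µL gives about 3,800 positives out of 17,000, while 240 gives about 3,100. So we have a gap of roughly 700 droplets per well to explain.

Could our manual threshold create it? Droplets of intermediate fluorescence can fall on either side, but we would need hundreds misclassified preferentially in one group. A routine assay on clean, linearised plasmid usually leaves only tens between the clusters, worth roughly a percent or two. With one plate and one threshold rule, much of that is shared. We can confirm this by sliding the threshold across the gap and watching the ratio.

Could we be losing plasmid to the tube wall instead of damaging it? Carrier tRNA makes substantial adsorption less likely, although this assay cannot separate a missing molecule from one broken within the amplicon. That limits what we say about mechanism, but either would be a real loss of usable template, provided the aliquots came from one stock and were mixed before sampling.

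We can therefore say that five freeze-thaw cycles lowered the measurable concentration of amplifiable BCR-ABL target by about 20% under these storage conditions. Even treating the 4% figures as bounds pushed in opposite directions, we get a loss of roughly 13 to 26%. We shouldn't assume an equal loss per cycle, but we have good reason to use single-use aliquots.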